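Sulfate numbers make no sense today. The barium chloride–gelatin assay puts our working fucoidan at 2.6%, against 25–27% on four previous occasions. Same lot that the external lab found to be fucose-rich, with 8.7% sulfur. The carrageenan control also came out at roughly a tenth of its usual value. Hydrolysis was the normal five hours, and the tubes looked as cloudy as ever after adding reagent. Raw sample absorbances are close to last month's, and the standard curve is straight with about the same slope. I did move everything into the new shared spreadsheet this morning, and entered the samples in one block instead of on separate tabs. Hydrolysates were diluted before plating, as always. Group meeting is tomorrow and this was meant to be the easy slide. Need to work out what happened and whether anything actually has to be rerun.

My best bet is that the dilution factor got lost in the new spreadsheet, and nothing needs rerunning. Absorbances and slope are normal, while sample and carrageenan both fell tenfold, which points to a shared calculation. The external 8.7% sulfur corresponds to about 26% sulfate, matching my earlier results.

I'll calculate one sample by hand: subtract the blank, read the concentration from the curve, multiply by the dilution factor and hydrolysate volume, and divide by the mass hydrolysed. If that gives about 26%, I'll check these in order:

- The dilution factor may have lived on each old tab and now be missing, or its reference may have slid when filled down. A tenfold dilution would fit exactly, and the fix is an explicit dilution column.
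- A mass, volume or unit conversion may be out by ten, so I'll compare those cells with my notebook.

Pasting last month's raw data into the new sheet will confirm the fault if it also returns about 2.6%, and then verify the repair. Only if the hand calculation is also low will I check the standard concentrations and recorded dilutions, then replate any saved hydrolysate against fresh standards.

Once the carrageenan is back in range, tomorrow's slide can show the corrected value beside the previous four and the external result. I'll also warn anyone else using the sheet.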